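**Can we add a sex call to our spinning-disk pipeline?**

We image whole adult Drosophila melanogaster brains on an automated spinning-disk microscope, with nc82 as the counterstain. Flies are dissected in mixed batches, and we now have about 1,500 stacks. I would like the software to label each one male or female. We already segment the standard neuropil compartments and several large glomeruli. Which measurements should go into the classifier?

**Best answer:** Use the volume of the male-enlarged protocerebral regions. They do not follow standard compartment borders, so your segmentation obscures them, and glomeruli alone may leave you near 85% accuracy.

Together, the male-enlarged regions are about 40% bigger in males. Assuming similar spread in both sexes, that is a separation of roughly six standard deviations. Ideal accuracy for separation d is Φ(d/2), where Φ is the standard normal cumulative distribution, so over 99% is within reach.

1. Prepare reference brains of known sex. Allow two to three days at 4°C in each of the primary and secondary antibodies.
2. Learn the anatomy in raw slices at corresponding depths. Males have an expanded ring around the mushroom body peduncle, a thicker arch above the central complex, and a larger lateral junction between them. Inspect these first, then the enlarged pars intercerebralis region at the dorsal midline. None requires registration to see.
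3. Treat a large DA1 and large medial gamma lobe tips as supporting signs of a male. Give little weight to female-enlarged regions, which are less consistent.
4. Score fresh brains of known sex blind. Anything beyond an occasional miss calls for checking landmarks, dorsal damage and antibody penetration.
5. To automate, nonrigidly register about 40 brains per sex to a template averaged from both sexes.
6. Run voxelwise t tests on the Jacobian determinants, which measure local volume. Set the threshold by permutation for a brain-wide error rate of 0.05, and keep the male-enlarged voxels as a mask.
7. Register each unknown brain and total its volume within the mask. With similar spreads, put the cutoff midway between the reference means.
8. Validate on independent brains of known sex from your own microscope.

Near-perfect visual scoring rests on one laboratory's experience and is not established for poor stains, untrained observers or single cues. The anatomy also reports sexual differentiation, so transformer mutant females and females expressing male Fruitless look male.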